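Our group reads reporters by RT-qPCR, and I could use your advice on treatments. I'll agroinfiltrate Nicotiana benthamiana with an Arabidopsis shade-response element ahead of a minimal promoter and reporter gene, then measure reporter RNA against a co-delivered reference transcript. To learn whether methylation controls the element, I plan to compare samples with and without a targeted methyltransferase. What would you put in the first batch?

Include targeted dCas9-TET1cd from the start. Reporter expression in these leaves can drop markedly upon demethylation even when a methyltransferase produces no noticeable rise, and measuring RNA doesn't remove that blind spot. This is known from luciferase driven by one methylation-activated element, so consider your element's initial methylation unknown.

Since guide placement can determine success, give a central guide and each of two end guides their own infiltrations. Pair each with catalytically dead TET1cd to separate catalysis from binding. Harvest these with your methyltransferase and scrambled-guide samples, and compare active with dead enzyme guide by guide.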